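Detergent extraction is meant to show whether a protein sits in lipid rafts, the tightly packed patches of a membrane. I've been reading that in the cold even a loosely held protein stays put, so mutants look normal until moderate warmth challenges them. What I take from this is that conditions which strongly favor an outcome can disguise a large weakening underneath.

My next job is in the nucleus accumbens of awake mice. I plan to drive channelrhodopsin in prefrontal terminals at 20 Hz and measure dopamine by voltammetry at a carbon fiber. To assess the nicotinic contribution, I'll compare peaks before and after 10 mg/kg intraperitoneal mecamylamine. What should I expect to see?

I too would be stacking conditions in favor of the outcome. Synchronous stimulation is my cold extraction, and partly blocked receptors are my loosened attachment. I suspect the peaks will hardly move, and I might write off receptors that do contribute.

In dorsomedial striatum, that injection can leave optogenetically evoked dopamine intact despite more than halving visual responses, while local drug removes about 60%. Nobody has shown that strong drive is the reason, so I can't count on turning down the light as biochemists turn up the temperature. Nor can I assume that figure for accumbens.

I'll check by delivering light and drug through an optofluid cannula aimed at the electrode tip. After a baseline, I'll infuse 2 µg/µL mecamylamine at 0.06 µL/min for ten minutes and record again. Each mouse will get saline on another day, and a local contribution should appear as a larger drop with drug.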